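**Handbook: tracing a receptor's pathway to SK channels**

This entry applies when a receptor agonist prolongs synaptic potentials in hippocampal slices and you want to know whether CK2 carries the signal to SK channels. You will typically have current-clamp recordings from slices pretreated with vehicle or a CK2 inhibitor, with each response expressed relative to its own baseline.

These percentages come from baselines recorded after the inhibitor has acted. It can itself prolong EPSPs independently of SK, leaving little room for further slowing and mimicking blockade.

1. Check raw baselines and inhibitor wash-in, because normalization conceals shifts and findings vary between laboratories.
2. Record voltage-clamp tail currents before agonist, during agonist and in 100 nM apamin, to isolate SK.
3. Calculate F = (I_agonist − I_apamin)/(I_baseline − I_apamin), which gives the surviving SK fraction.
4. Compare inhibitor with vehicle, since blocking a required kinase moves F toward 1.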